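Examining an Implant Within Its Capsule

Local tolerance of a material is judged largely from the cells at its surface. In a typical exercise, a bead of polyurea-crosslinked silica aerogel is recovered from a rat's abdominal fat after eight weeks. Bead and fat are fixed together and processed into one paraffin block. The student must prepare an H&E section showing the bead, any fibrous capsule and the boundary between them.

Success depends chiefly on the slide coating. Use egg albumin on glass, which can retain the bead through staining and coverslipping. The familiar adhesive slides (silane, poly-L-lysine and Superfrost) readily shed this aerogel in the first stages of H&E, even when it has been processed and cut intact. The resulting round gap is easily misread as a cyst or a resorbed implant. Because albumin's reliability is not well established, examine a practice section before dewaxing and again when finished, and proceed once the bead is seen to stay.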